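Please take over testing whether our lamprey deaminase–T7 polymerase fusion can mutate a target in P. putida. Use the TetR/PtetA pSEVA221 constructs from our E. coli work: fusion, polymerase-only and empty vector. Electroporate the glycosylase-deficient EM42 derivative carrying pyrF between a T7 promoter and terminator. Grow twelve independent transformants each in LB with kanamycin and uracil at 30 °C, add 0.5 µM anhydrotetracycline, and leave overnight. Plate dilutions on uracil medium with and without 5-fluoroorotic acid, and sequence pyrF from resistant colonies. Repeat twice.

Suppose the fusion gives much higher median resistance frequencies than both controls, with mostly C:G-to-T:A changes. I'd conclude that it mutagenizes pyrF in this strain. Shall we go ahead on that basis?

Moving these constructs from E. coli assumes that their parts behave adequately in P. putida. The RK2 origin of pSEVA221 has a broad host range, and T7 polymerase needs no host sigma factor. TetR/PtetA regulation is less certain to transfer, and expression could be leaky or poorly inducible. Leakiness would let mutations accumulate before anhydrotetracycline is added, undermining a claim about inducibility or mutation rate during induction. The proposed conclusion makes neither claim, and early mutations caused by the fusion still count. Inadequate expression could explain a negative result, but not the positive one supposed here.

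The selection also has to work in this host. Resistance to 5-fluoroorotic acid can arise outside pyrF, for example through altered uptake or efflux, but the controls share those routes and sequencing checks the gene directly. Uracil keeps pyrF mutants viable during growth and plating. Any remaining growth disadvantage would tend to shrink the effect, while medians across independent transformants limit the influence of early jackpots.

A more direct rival explanation is that glycosylase deficiency already favors C:G-to-T:A changes, and strong T7 transcription exposes single-stranded DNA to spontaneous deamination. The spectrum alone would therefore be weak evidence. However, all three groups share the repair defect, and the polymerase-only control covers transcription. A large excess over both controls, with that spectrum, is difficult to explain without deaminase activity.

Finally, the fusion may also mutate other parts of the chromosome. That would matter for a claim of target specificity, but it is compatible with the statement that pyrF is mutagenized.

Go ahead as planned. If the results come out as described, the risk of wrongly concluding that the fusion mutagenizes pyrF in this strain is low, and that reading can be held with high confidence.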